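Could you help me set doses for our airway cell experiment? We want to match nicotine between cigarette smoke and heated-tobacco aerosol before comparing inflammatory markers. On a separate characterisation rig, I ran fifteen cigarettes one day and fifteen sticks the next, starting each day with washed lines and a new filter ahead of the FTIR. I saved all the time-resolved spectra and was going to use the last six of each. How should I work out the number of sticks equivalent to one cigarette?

Heated-tobacco aerosol can coat lines and filters with a film that retains more nicotine as it accumulates, while cigarette readings on the same equipment stay constant. Using your last six could make the sticks look weak, leading you to overdose those cultures and exaggerate their response at supposedly equal nicotine.

First, overlay nicotine and acetaldehyde for each stick. Keep the opening series in which they peak together, and cut it off before nicotine starts arriving late or its area diminishes. Do not drop stick one as a warm-up. You may keep only three or four, but there is too little evidence for a universal number.

Next, integrate nicotine mass concentration above background, including the tail, and multiply by total diluted flow expressed at the same temperature and pressure. Use all the cigarettes if their timing and yields are stable.

Then repeat a few short stick runs, cleaning between them to confirm that the early response returns. Cross-check both products by pad collection and chromatography, as filters can remove nicotine even when new.

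Finally, divide the mean cigarette yield by the mean early-stick yield across runs. That gives sticks per cigarette.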